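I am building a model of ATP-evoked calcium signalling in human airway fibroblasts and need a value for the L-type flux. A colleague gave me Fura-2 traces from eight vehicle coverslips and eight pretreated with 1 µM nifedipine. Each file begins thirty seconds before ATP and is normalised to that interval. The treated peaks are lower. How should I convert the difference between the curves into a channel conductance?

That difference may contain no L-type flux at all. Nifedipine alone can increase Ca²⁺ in some fibroblasts, although how widely is poorly established. Your files begin too late to show this, and normalising turns a higher starting level into a smaller peak. Inspect the raw ratios, but remember that matching baselines cannot exclude an earlier transient that drained stores.

Ask your colleague for two recordings before fitting anything.

1. Exchange NaCl for KCl to reach about 50 mM, then apply ATP. If ATP-responsive cells ignore potassium, leave the L-type term out.

2. On fresh coverslips, image continuously through two minutes of plain buffer and the whole pretreatment period in light-protected 1 µM nifedipine. Calculate ΔR = R − R₀, using the background-corrected 340/380 ratio and its pre-drug mean, and compare with vehicle.

If nifedipine produces a rise, drop the treated curves from the fit. No subtraction will restore the cells' original state. Include the term only when depolarisation evokes entry and a blocker with a flat wash-in reduces both that entry and the ATP signal. The conductance itself is best measured by patch clamp.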